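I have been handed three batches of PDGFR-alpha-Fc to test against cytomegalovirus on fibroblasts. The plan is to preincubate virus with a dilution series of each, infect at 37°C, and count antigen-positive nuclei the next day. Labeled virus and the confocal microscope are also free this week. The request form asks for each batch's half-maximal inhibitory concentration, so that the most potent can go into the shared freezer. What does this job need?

This is the decoy whose effect on particle retention shows at 37°C and may be missed on ice. That would matter if I were assigning the block to an entry step, when I would need matched warm and cold counts and a separate penetration score. But the form asks only for potency. Infectivity captures the inhibition whichever step is affected, so particle imaging would not change my choice. I will run the dilution series with untreated controls, fit the curves, and stock the batch with the lowest half-maximal concentration.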